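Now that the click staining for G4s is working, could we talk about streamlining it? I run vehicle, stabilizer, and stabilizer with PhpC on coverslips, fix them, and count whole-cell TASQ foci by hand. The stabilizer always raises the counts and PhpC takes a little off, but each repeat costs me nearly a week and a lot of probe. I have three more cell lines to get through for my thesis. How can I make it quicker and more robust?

For speed, automate the counting first, then move from coverslips to multiwell plates. For robustness, add PhpC alone to every repeat. It can itself raise azMultiTASQ counts in pre-extracted, fixed cells, so comparing the combination directly with stabilizer may understate its effect. The rise isn't a given, so measure that baseline in each line.

1. Build a CellProfiler pipeline on your existing images. Find nuclei, outline cells and detect spots with identical settings across conditions. Check it against 30 to 50 cells you have counted, looking for the same trend rather than identical numbers. A whole-cell stain will improve future outlines.

2. Report nuclear and cytoplasmic foci separately, along with integrated intensity. Whole-cell totals can hide a nuclear change behind a cytoplasmic rise from PhpC, and counts underestimate the signal when bright foci merge.

3. Switch to glass-bottom 96-well plates, which need about 30 to 40 µL per well. If your coverslip drops are already that small, use half-area or 384-well plates. If your microscope only takes slides, 18-well chamber slides are a good alternative.

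4. Titrate the probe once at your current concentration, a half and a quarter. Keep the lowest that preserves the difference between vehicle and stabilizer.

5. Run the three lines side by side, with triplicate wells and one click master mix. Give each line vehicle (V), stabilizer (L), PhpC (P), PhpC followed an hour later by stabilizer (PL), and a no-probe control. Check a few stabilizer doses first and choose the lowest that reliably raises counts, where suppression should be easier to see.

6. Acquire short z-stacks at saved positions, selecting fields on DAPI, until you have at least 200 cells per condition.

A repeat then becomes seeding on Monday, treating on Tuesday, and staining and imaging on Wednesday or Thursday, with analysis running unattended. If you fix with formaldehyde, you can also hold plates in PBS at 4 °C for several days and stain independent repeats together.

Plan on three or four independent repeats per line. Calculate R = (PL/P)/(L/V) from each repeat's means and test log R across repeats. R below one suggests suppression, but a higher baseline shrinks ratios by itself, so report P/V and check that PL − P is smaller than L − V. Include your original line on the first plate so your thesis shows that the two methods agree.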